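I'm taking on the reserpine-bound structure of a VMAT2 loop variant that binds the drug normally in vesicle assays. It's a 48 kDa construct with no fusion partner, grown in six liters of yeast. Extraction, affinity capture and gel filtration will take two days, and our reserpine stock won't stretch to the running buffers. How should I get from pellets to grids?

With limited drug, I have to pick a moment for binding, and the vesicle data tempt me to pick the earliest. But those data describe an energized membrane. They can't promise loading in a lysate or retention over two days in detergent. If the pocket came out vacant, I might blame the variant for a fault in my preparation.

Even a reserpine-sensitive VMAT2 construct can finish empty after extraction with the drug and purification without it. Whether it never loads or later unloads is unknown, and other groups' results conflict, so I'll have to look for myself.

My main dose will go into purified protein, where binding can occur without a gradient: 100 µM, in molar excess, for two hours on ice. Reserpine loaded then can survive one drug-free sizing run and concentration, which spares my stock.

Early dosing is a separate decision, to be made from pilot profiles with and without drug. A bigger species would establish neither occupancy nor an oligomer. If it's yellow with many bands, I'll suspect yeast cytochrome c oxidase and confirm by mass spectrometry. A uniform complex could help align so small a protein, in which case I'll use both doses. Either way, I'll compare pocket density with and without the late one.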